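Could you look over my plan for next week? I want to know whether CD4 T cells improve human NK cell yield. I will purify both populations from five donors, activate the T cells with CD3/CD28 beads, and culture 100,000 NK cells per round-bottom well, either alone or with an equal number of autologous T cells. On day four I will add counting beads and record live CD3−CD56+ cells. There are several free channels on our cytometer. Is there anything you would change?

Your NK cells will spend four days touching activated T cells, but in only one arm of the comparison. During contact they can pick up surface CD3 and become dimly CD4-positive. Your gate could therefore discard anywhere from a few percent to over a third of them, probably including those that received help, while leaving the controls intact.

The essential change is to identify NK cells by a label applied before mixing.

1. Label the NK cells with CFSE for every condition. Include T-only wells.
2. At harvest, disperse conjugates with EDTA and pipetting. Stain for viability, CD56, CD16, NKp46, CD3 and CD4.
3. Gate live singlets tightly. Select CFSE-positive cells, allowing for dilution by division, and confirm their NK markers.
4. Plot CD3 against CD4 last. Keep negative and dim events, and exclude those as bright as T cells in the same well. Events bright for both lineages suggest conjugates. Do not take this boundary from NK-only or fluorescence-minus-one controls, because it would cut off real NK cells.
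5. Calculate yield from this inclusive gate in both arms, using your counting beads.
6. Apply your original gate too, and report its loss for each donor as 1 − (strict count/inclusive count).

Resist adding a CD4-negative gate, which can worsen the loss. CD5 exclusion and magnetic CD3 depletion may carry the same risk.

The evidence for this behaviour is limited, and transfer is better established for CD3 than for CD4, so check your own wells. If the dim and bright populations overlap, sort the CD3-dim NK cells and confirm under the microscope that they are single cells. Then compare their CD5, CD4 and CD40LG transcripts with those of sorted T cells. An NK cell carrying borrowed protein should contain little T cell RNA.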